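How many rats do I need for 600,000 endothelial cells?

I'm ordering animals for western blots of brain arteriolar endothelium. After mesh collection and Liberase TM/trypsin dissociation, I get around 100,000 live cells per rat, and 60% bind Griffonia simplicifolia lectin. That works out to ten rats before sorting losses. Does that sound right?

Best answer: You may need twenty or more, and a different sorting marker. That lectin marks mouse brain endothelium, but your 60% is probably smooth muscle, with the endothelial cells left unstained. Experience differs between labs, so before ordering, stain one digest with lectin, anti-CD31 and anti-CD11b in separate colours and see whether lectin and CD31 separate. Then calculate rats as 600,000 ÷ (100,000 × CD31-positive, CD11b-negative fraction × sort recovery). Sort on that antibody gate too, or you risk blotting muscle protein.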